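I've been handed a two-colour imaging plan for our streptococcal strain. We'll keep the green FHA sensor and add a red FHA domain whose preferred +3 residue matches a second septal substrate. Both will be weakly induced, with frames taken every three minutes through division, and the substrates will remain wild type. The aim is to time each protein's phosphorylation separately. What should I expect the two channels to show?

We are assigning each probe a partner by matching a short signature. Among complete molecules in a cell, however, a good match can lose to a rival that offers an extra grip or many more reachable sites.

In this system, domains with different peptide preferences can follow a single substrate. I therefore suspect that red will track the same protein as green. I might then report simultaneous phosphorylation of two proteins after watching one twice.

A +3 match doesn't establish an FHA domain's cellular target. Before making movies, I'll image both colours with each substrate's threonine separately changed to alanine. If both vanish with the green target's site, I'll suspect that it dominates the available phosphothreonine, although that wouldn't prove it.

A contact outside the phosphopeptide could also be responsible. I'll compare models of each domain with both whole substrates, then mutate distinctive contacts in the substrate, the domain and both, checking phosphorylation, sensor levels and aggregation. Red gets its own label only if it needs the kinase and the second substrate's threonine.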